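When does treating everything alike give you the wrong winner? Consider platelets in citrated blood, prompted to clump by the peptide TRAP. After the blood has rested, a diluent containing calcium beats plain saline. Test within minutes of the draw and the order seems to flip. The cause is unknown.

Now consider soil bacteria screened for the molecules they release to scavenge iron. Feed them all succinate and you may discard a strain that would excel on glucose, since the best food varies among strains. We needn't suppose a common mechanism to see the pattern: a ranking can belong to the conditions under which it was made.

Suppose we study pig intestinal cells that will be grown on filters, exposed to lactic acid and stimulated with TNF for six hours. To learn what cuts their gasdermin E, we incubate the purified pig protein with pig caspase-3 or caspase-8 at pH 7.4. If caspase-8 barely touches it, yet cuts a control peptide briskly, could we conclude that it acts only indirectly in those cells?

We have two enzymes where we had diluents or strains, and a fixed pH where we had a fixed delay or diet. Our cells may acidify, so the tube could understate a reaction that matters inside them. The peptide shows only that the enzyme is active.

There is a particular reason for doubt. Caspase-8 can cut gasdermin E far better at pH 6.5 than in standard buffer, at the Asp270 site used by caspase-3, and seems to bypass caspase-3 in acidified melanoma cells. That finding is thinly documented, unexplained and possibly untrue of pigs. So measure pH inside the stimulated cells, and repeat the digestion across that range, starting with 7.4, 7.0 and 6.5, each with an enzyme-free tube. Then deplete each caspase separately to see which the cells need.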